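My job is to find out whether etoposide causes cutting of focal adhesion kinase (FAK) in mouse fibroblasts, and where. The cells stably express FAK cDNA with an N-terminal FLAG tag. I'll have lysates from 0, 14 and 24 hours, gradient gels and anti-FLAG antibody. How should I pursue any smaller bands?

Naming bands by size makes me pause, since two species can share a position, as when an opened circular plasmid hides on a linear one's band. With a C-terminal FAK antibody, damage-induced FRNK passes for a 40 kDa fragment while FAK independently fades, so dependence on the parent must be tested first.

That confusion requires the antibody to see both. FRNK comes from the endogenous gene and starts at methionine 693, so it has no tag and won't show on my blot.

I'll proceed normally. For any smaller tagged band that etoposide brings up, I'll test caspase dependence with QVD-OPh, estimate the cut from its size, and mutate nearby aspartates if caspases are responsible.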